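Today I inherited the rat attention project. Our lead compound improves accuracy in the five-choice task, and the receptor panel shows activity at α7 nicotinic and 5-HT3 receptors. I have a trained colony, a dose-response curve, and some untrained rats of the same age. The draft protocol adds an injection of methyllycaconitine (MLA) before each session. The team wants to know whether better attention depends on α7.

What would I conclude if accuracy stayed high after MLA? Very little. It crosses into the brain poorly, and in mice 10 mg/kg may cover only around a sixth of the receptors. The competitive shift is 1/(1 − f), where f is the fraction occupied, so roughly 20% more agonist would overcome it. Extra sessions would only make an ambiguous answer more precise.

That estimate has slender support, other labs do get blockade with injected MLA, and I am working in rats. I need my own occupancy numbers before committing to any blocker.

First, I'll order NS-6740, which enters the brain well and desensitizes α7 while barely opening it. Since 10 mg/kg subcutaneously can fill almost all the sites in mice, I'll pilot 3 and 10 mg/kg, with MLA alongside.

Second, I'll make sure it suppresses our lead's α7 currents in vitro and examine our other targets. Its inhibition of 5-HT3A at micromolar levels could matter for this lead.

Third comes the essential measurement. I'll use about four untrained rats per dose, plus vehicle animals, matching the task's route and timing. Forebrain homogenate gets 0.5–1 nM tritiated A-585539 for five minutes at 4°C, followed by filtration. After subtracting the binding left in excess MLA, I'll compute percent occupancy as 100 × (1 − treated specific binding/vehicle specific binding). I'll vary the incubation time too, because blocker coming off would make occupancy look falsely low.

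Fourth, I'll pretreat the trained rats with a nearly saturating dose, then give the lowest dose of our lead that works dependably.

Fifth, I'll check that the blocker alone spares task performance and activity, and that it stops a reference α7 agonist on our schedule.

If the gain disappears, α7 is implicated. If it survives verified blockade, α7 channel activation is probably unnecessary. Other α7 signaling could remain, which knockout animals would help address.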